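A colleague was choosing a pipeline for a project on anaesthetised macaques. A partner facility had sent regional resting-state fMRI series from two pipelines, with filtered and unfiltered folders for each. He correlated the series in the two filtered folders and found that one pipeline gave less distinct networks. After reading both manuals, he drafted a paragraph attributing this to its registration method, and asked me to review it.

A quick attribution to registration could charge it with the effect of a filter that was never applied. The draft treats matching folder names as proof of matching processing, yet exported files can carry the label of a step that did not run. Neither manual would reveal that. I recommended the following work before he names a cause.

He should begin with the folders he has not opened. For each monkey, on the same atlas, he should calculate max|filtered − unfiltered| within each pipeline. If it is zero, the option had no effect. He should then plot power against frequency using each scan's repetition time, since identical files might both be filtered or both be unfiltered. For a stated band of 0.01–0.1 Hz, the deciding feature is strong suppression above 0.1 Hz. Detrending alone can explain suppression at the bottom end.

If both pipelines show the same passband, he can move straight to testing registration. Otherwise, he should repeat his comparison on series confirmed to be unfiltered. After transforming correlations with z = arctanh(r), he should tabulate each animal's pipeline gap in each network under the original and matched conditions. The difference estimates how much the mismatch contributed. Paired gaps are sufficient for this small comparison.

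He should also put a number on "less distinct" by subtracting average between-network correlation from average within-network correlation, keeping the atlas constant. Omitting a filter should reduce this only slightly. If almost no contrast remains, he should check that regions are correctly ordered and aligned.

In human data, filtering shifts connectivity by roughly hundredths of a z unit. That evidence is narrow and may not transfer to anaesthetised monkeys, so his own matched comparison must decide. He should not count on it removing a large gap.

The revised paragraph should open with any demonstrated mismatch and its size. Registration belongs beside smoothing, slice timing, scrubbing and motion regression as a candidate for the remainder until he varies each separately.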